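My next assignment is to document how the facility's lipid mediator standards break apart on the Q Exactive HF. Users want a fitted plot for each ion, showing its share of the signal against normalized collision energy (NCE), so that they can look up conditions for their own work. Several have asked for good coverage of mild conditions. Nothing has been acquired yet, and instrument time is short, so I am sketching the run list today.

The natural first move would be to run 10, 11, 12 and so on. But with these compounds on an HF, turning the setting below about 18 often changes almost nothing. I would be paying for duplicates and then bending my fits to accommodate them.

So I will begin with replicates at 10, 18 and 20. Should the first two be indistinguishable, I can skip everything between. Should they differ, the low range deserves points after all. Should all three coincide, I must keep climbing until something moves. I want this check for every standard, because 18 is only an observation from one instrument, with no established cause.

Where it holds, 10, 18, 20, 22, 24, 27, 32 and 40 will put the detail where the action begins. I will normalize within each scan, fit ion by ion from the end of the flat stretch upward, and examine the residuals. A four-parameter curve needs five or more distinct energies, with the flat stretch counted once. The lookup plots will carry no fitted line below that point.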